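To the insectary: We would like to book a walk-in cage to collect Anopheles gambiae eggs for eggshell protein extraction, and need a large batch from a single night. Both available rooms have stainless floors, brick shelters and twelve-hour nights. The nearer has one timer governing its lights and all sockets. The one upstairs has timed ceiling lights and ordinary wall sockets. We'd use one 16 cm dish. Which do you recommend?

In either room, your harvest depends on insects picking out a tiny collecting area from a large reflective one. When the wrong surface gives some of the same signals as the right one, material gets deposited where nobody collects it.

With this species, a totally dark night often leaves eggs on a metal floor. The likely explanation, still untested, is that the metal looks wet while the dish is difficult to find. You could come away with too little for extraction and assume that you needed more females, when plenty of eggs had been laid.

Please book upstairs, because you will need power overnight. We advise shining a dim lamp on the dish from before dusk until morning, and the nearer room's timer would switch a plug-in lamp off just when it was needed. Two to three days after the blood meal, lay filter paper over a soaked sponge in your dish and set it close to the bricks. Plug a cool lamp into the wall, turn it down until it only just highlights the paper, and leave the ceiling cycle alone. Switch it off when you fetch the eggs.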